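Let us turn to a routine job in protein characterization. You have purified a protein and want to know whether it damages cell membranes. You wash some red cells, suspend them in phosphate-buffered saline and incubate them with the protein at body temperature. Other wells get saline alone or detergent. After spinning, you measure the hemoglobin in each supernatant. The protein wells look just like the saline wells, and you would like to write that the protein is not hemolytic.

That sentence assumes both sets of wells had the same background lysis, and they may not have. Red cells stripped of plasma can break down in plain saline. Protein tends to protect them, probably by coating the plastic and stabilizing membranes. Your sample could therefore prevent some lysis while causing some of its own, and the two would cancel. Activity up to about the size of the saline background could be invisible.

So give your zero the same protection. Run wells with bovine serum albumin, or BSA, in the sample's buffer at matching molarity, and also match by mass if the molecular weights are far apart. Subtract the BSA absorbance from the sample absorbance, divide by the detergent absorbance minus the BSA absorbance, and multiply by one hundred. Report saline separately.

A small excess might only mean that your protein protects less well than albumin, so confirm it with a dose response and a second inert protein. This advice rests on practical observation, with no established typical error. Measure the gap between saline and BSA yourself. If they agree, either will serve.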